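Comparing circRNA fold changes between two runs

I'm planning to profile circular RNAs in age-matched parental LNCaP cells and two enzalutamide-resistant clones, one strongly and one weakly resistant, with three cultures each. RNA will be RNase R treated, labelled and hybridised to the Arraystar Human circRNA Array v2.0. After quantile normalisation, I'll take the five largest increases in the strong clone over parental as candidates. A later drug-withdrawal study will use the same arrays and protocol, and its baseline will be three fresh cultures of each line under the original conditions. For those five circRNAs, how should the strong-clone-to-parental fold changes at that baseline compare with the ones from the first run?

Each spot reports labelled material bound to a junction probe. That includes the circle, but also background and cross-hybridising RNA that survived RNase R, with variation from culture, digestion and labelling. Persistent cross-hybridisation could repeat in both runs, so agreement alone would not prove circularity.

The larger issue is how you choose the five. Imagine that no circle truly differed. Among roughly 13,000 probes, with three cultures per line, some would still show impressive ratios, especially where the parental signal is near background. Those five would return to about onefold in fresh cultures. With real differences present, the top ranks still favour circles whose true increase coincided with upward noise, and that noise will not recur. Shrinkage will be slight if the increases dwarf the scatter, and substantial if many candidates are closely ranked.

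Expect the five fold changes to be smaller on average at the new baseline, probably still elevated, although an individual one may hold or rise. This needs no biological change, so it would not indicate fading resistance. Use the fresh baseline as your estimate of effect size, judge withdrawal against it rather than the discovery values, and confirm the candidates by junction qPCR.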